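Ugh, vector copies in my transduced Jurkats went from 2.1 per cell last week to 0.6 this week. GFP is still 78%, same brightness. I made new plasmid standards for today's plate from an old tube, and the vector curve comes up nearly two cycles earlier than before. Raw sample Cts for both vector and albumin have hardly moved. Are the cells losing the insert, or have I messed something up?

Your cells are almost certainly fine, and the new standards are the problem. A curve that comes up 1.8 cycles earlier makes the same sample read 3.5-fold lower, which is exactly your drop. Also, 78% GFP-positive cells need at least 0.78 copies per cell, so 0.6 can't be right.

The new standards contain more amplifiable template than you've assigned them. Most likely the old tube has concentrated through evaporation or its label is wrong, so mix it well and remeasure by Qubit. Next, check for a dilution or calculation slip, including the plasmid length used. Finally, linearized or nicked plasmid can amplify earlier than supercoiled, so check whether the two sets were prepared differently.

For a quick confirmation, reanalyze today's Cts with last week's curves, which should give you about 2 again. Then run old and new standards side by side with both weeks' DNA. Last week's standards could have been a little off too, although 2.1 fits your GFP percentage well.

For the replacement set, linearize and quantify the plasmid, dilute it in TE with carrier DNA in low-bind tubes, and freeze single-use aliquots. Include an aliquot of the same transduced Jurkat DNA on every plate to catch future shifts. If the standards still disagree, ddPCR on that DNA will settle the absolute number.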